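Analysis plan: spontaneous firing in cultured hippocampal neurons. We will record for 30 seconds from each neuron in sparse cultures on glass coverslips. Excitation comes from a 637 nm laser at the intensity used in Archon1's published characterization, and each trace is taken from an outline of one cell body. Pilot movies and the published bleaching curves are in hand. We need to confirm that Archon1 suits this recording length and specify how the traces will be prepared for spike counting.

The usual approach is to judge an indicator by its published photostability, and its flaw is that the figure may not carry over to other recording conditions. It fails notably when a lamp or LED lights a slice and the signal is averaged over tissue. Archon1 is then weakly excited, and the trace can lose several percent within seconds, possibly because autofluorescence is fading.

Our traces come from individual cells under a strong red laser at the published intensity. These are the conditions in which Archon1 earned its reputation, so the published curves are a reasonable guide, and we will use it as intended.

We will read the expected loss at 30 seconds from those curves. For each neuron, we will subtract the signal from a nearby cell-free area, fit a slow exponential to the frames between spikes, and calculate ΔF/F as (F − F_fit) / F_fit. Spikes will be counted with one noise-based threshold rule for all cells. Resting brightness and total fading will be reported as routine quality measures.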